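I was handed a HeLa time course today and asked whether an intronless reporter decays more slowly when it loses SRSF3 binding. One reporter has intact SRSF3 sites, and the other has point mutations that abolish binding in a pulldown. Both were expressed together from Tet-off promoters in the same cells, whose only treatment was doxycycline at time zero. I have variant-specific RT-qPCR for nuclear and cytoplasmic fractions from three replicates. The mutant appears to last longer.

Could the mutant just be seeing less decay machinery? That would be my worry with an SRSF3 knockdown, which in HeLa also lowers RBM7, ZCCHC8 and MTR4. With that exosome adaptor, NEXT, in short supply, even a bound RNA can be stabilized indirectly.

Here, though, nothing was depleted. Binding was removed by changing the RNA, and the two reporters share the same cells and the same supply of NEXT. Blotting its subunits would explain nothing about the difference, so I'll do the ordinary analysis.

I'll normalize each variant to a stable reference RNA and to time zero, then fit the natural log of the remaining fraction against time. The decay constant k is the negative of the slope, and the half-life is ln(2)/k. I'll compare variants within each replicate. Because SRSF3 also aids export, I'll inspect both fractions and their sum in cell equivalents, so that I don't mistake departure from the nucleus for destruction.

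If the mutant is consistently degraded more slowly, I'll report that the SRSF3 binding sites promote this reporter's turnover.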